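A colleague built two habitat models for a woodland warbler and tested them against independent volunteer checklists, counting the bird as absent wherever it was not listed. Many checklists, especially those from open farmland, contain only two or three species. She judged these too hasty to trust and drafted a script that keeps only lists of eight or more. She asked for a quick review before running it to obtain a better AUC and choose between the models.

The script may well lower AUC. Short farmland lists supply easy true negatives, while the remaining lists, even those without the warbler, probably cluster in predicted habitat. Specificity and the true skill statistic (TSS, sensitivity plus specificity minus one) can then fall as sensitivity and precision rise, although neither model has changed.

She should use the cutoff to test whether her choice of model holds.

1. Fix each suitability threshold on the training data.
2. Compare the share of short and long lists predicted suitable, separately for detections and non-detections. A higher share on long lists means higher sensitivity in the first group and lower specificity in the second. The evidence for this pattern is limited and comes from fossils, so this check matters.
3. Score every list, then raise the minimum one species at a time to eight, stopping if either class becomes scarce. Report counts and prevalence.
4. Rank the models within each cutoff and see whether the order persists.

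Because long lists also miss birds, she should favour sensitivity, while checking TSS, AUC and a present-everywhere baseline for overprediction.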